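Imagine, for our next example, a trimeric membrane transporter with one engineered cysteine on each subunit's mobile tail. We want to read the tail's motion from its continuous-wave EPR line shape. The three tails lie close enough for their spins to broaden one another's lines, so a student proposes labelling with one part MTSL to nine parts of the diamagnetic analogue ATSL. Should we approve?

Ask what the analogue is being required to do. When it serves as the reference in paramagnetic NMR, it must leave a clean amide spectrum, and it can fail at that. On the flexible arm of the carrier protein mACP9, ATSL splits several amide peaks in two, including the ones that feel the spin label most. There you make your reference by adding ascorbate to the MTSL sample.

A mobile tail might bring that case to mind, but look at what we are detecting. We see only unpaired electrons, and ATSL has none, whatever shape it adopts. No amide spectrum enters our analysis. The analogue simply occupies cysteines that would otherwise carry spins.

Now do the arithmetic. If the two reagents react equally well and at random, a given spin has two silent neighbours with a probability of 0.9 squared, or about four in five. Most of our signal will therefore come from isolated labels, just as we wanted. So we approve the proposal: premix the reagents, label the trimer, wash out the excess and record the line shape.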